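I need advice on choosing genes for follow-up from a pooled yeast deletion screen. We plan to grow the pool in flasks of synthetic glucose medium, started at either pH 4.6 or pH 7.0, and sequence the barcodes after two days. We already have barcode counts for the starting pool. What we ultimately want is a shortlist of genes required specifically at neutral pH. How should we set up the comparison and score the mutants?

Your shortlist depends on the medium. With ammonium alone, both flasks turn acidic. Urea alone raises pH and can impair growth, while neutral citrate-phosphate delays growth even around 35 mM, so hits could reflect those stresses.

Use 2.5 g/L of each nitrogen source, ammonium sulfate and urea, to cancel most drift. Add just 9.4 mM Na₂HPO₄ with 5.3 mM citric acid for pH 4.6, or 16.5 with 1.8 mM for pH 7.0. Adjust and filter-sterilize. Verify growth and pH in your pool, then rank mutants by extra barcode depletion per generation at neutrality.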